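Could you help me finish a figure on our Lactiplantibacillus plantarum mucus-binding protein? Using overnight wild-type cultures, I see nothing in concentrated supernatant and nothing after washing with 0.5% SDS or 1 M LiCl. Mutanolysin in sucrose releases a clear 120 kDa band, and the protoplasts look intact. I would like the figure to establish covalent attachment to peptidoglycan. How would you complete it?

Add a strain lacking every sortase, or one with your protein's sorting motif mutated. Your whole pattern can occur without sortase, because washes miss some non-covalent interactions and digestion frees tightly held proteins too.

Run all four fractions from both strains together, matching loads by optical density multiplied by culture volume. More protein in the mutant's supernatant or washes supports anchoring, even if plenty remains in the digest. Identical patterns would call for mass spectrometry of the linkage. For now, the legend should say "tightly associated with the cell wall."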